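Cells given no sugar still acidify their medium after respiratory inhibitors and monensin. I read that this probably reflects another acid source or an overestimate of the acidification. Either way, converting all the acid in a glucose-fed well into glycolytic ATP can flatter the cells' capacity.

What I take from this is that calling a total by one contributor's name doesn't remove the others. Now for my own job.

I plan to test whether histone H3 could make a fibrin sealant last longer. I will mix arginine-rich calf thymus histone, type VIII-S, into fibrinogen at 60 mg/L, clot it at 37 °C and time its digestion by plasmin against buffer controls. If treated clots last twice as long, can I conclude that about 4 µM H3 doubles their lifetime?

That 4 µM comes from assigning a whole weight to one protein. Anything else in the weight inflates the figure, and a control with nothing added can't expose it. My powder corresponds to the total acid, H3 to glycolysis, and co-purifying histones to the unexplained remainder. I would overstate the dose and might credit the wrong protein. Nor do I have an equivalent of sugar-free wells, since I can't simply leave the H3 out. I need the composition.

Type VIII-S is mostly H4 and H2 variants by tryptic LC-MS/MS, with H3 a minor component, though the evidence comes from one laboratory. I'll check my lot by LC-MS/MS and on a 15% SDS gel with purified standards, since fiber thickness and turbidity are too inconsistent to identify it. My conclusion would be that 60 mg/L of mixed core histones, lot specified, doubles clot lifetime. To claim that for H3, I must use recombinant or individually purified H3.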